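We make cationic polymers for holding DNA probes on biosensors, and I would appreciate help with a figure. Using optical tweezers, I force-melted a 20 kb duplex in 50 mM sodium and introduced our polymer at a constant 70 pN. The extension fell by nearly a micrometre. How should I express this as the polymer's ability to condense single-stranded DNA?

Hold off on calling it condensation. The peeled strand probably remains attached, and if your polymer bridges the strands, each carries only 35 pN and retracts.

Calculate x(70) − x(35), where x is bare ssDNA extension in your buffer. It should be roughly 0.05 nm/nt, which accounts for your entire micrometre.

That agreement is only suggestive, so test it. Overstretch a construct nicked twice on one strand to shed the intervening piece, then repeat with matching force, buffer and polymer coverage. Base your figure on this lone strand, adding measurements at lower forces.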